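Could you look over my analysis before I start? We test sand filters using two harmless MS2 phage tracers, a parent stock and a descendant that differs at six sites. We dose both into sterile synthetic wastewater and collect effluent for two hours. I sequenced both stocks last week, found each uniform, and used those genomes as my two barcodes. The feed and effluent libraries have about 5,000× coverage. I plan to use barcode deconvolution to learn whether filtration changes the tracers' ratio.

Go ahead with your two-barcode fit. Close relatives become troublesome when a barcode stands in for a varied population, as with viruses shed by a whole town. Members carrying additional mutations, especially a neighbor's, can then be credited to the wrong lineage despite excellent coverage and tight intervals. That calls for selecting haplotypes from a mutation-annotated tree with WEPP and summing them by lineage.

Your barcodes, however, are the actual genomes you added. The stocks are uniform, and the sterile feed supplies neither other phages nor hosts for growth. In effect, you already have the complete haplotype list.

Filter poor bases, trim any primers, and confirm that all six sites are well covered. Fit two nonnegative proportions summing to one. Each site should give about the same descendant fraction, so inspect any outlier for an amplification or alignment problem.

Next, divide the descendant-to-parent ratio in each effluent by the ratio in its feed. A value near one indicates similar passage of the two genomes. Base your uncertainty on independent filter runs, since resampling reads captures only sequencing noise.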